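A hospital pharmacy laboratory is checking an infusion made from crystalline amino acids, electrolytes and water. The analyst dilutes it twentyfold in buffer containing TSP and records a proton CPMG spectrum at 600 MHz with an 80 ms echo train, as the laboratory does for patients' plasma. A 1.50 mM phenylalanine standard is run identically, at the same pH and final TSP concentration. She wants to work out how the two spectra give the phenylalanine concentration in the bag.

Start with what determines a peak's area.

1. The area is proportional to the concentration in the tube, C, and the number of contributing protons, n. Write A = k × n × C × R × B. Here k is the instrument response, R is the fraction left by ordinary relaxation of the free molecule, and B is the fraction left after any further loss through protein binding.

2. Decide whether B matters. In intact plasma, phenylalanine exchanges rapidly on and off albumin, which broadens its lines and can remove up to a third of its CPMG signal. At these settings, the visible concentration would then be multiplied by about 1 + 0.567 times the excess width in Hz, after subtracting the protein-free width and a formate-based shim term. This infusion contains only free amino acids, electrolytes and water. With no protein present, B equals 1 for both phenylalanine and TSP, and no width measurements are needed.

3. Divide the phenylalanine area by the TSP area within each spectrum, and call that ratio Q. The response k cancels because both peaks come from the same acquisition. Use the same phenylalanine signals in both spectra, fitting any overlapping neighbours.

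4. Divide the sample's Q by the standard's Q. The proton counts and TSP concentrations cancel. The R terms also cancel to a good approximation, because the same molecules were measured in similar solutions with identical timing. What remains is the ratio of the two phenylalanine concentrations.

5. Restore the dilution:

Concentration in the bag = 20 × 1.50 mM × Q(sample) / Q(standard).

If the ratio of the Q values were 1.10, for instance, the bag would contain 33.0 mM.

This is the ordinary comparison with a standard, and it is all the analyst needs. She can compare the result directly with the label specification.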